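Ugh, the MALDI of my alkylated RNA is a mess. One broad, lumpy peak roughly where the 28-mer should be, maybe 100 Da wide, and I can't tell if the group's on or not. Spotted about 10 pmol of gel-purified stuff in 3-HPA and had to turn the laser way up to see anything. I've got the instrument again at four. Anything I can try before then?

Desalt it and respot. The likeliest cause is sodium and potassium from the gel purification, which add 22 and 38 Da apiece and suppress the signal. The extra laser power then blurs those adducts into one lump.

1. Clean up 50 to 100 pmol on a C18 ZipTip. Wet it with 50% acetonitrile, equilibrate with 0.1 M TEAA, and bind the RNA from 10 µL of the same buffer by pipetting ten times. Wash three times each with TEAA and water, then elute in 2 to 3 µL of 50% acetonitrile. Without tips, use ammonium-form cation exchange beads for ten minutes, or drop dialyse on a 0.025 µm membrane over water for 30 minutes.

2. Make fresh 3-HPA at 50 mg/mL in 50% acetonitrile, and mix it 9:1 with 50 mg/mL diammonium citrate to suppress the remaining adducts. Use plastic tubes, as glass sheds sodium.

3. Dry 1 µL of matrix on the plate, add 0.5 to 1 µL of RNA and let it air dry. Spot the product, identically cleaned unmodified RNA, and a mixture. The mixture is especially useful because a doublet reveals the shift even if the calibration is off.

4. At four, use linear mode and start with a clean oligo standard of similar size. Keep the laser just above threshold, hunt around the crystals at the rim, and sum a few hundred shots.

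If the standard is broad too, suspect the matrix or settings, particularly the extraction delay. If only the product stays lumpy, you may have a real mixture from partial or multiple alkylation.

At about 9 kDa, a shift of 40 Da or more should be visible, but a methyl is marginal. If it's still ambiguous, digest 20 pmol with RNase T1 for 30 minutes at 37 °C and look for the shift on the target fragment, checking first that its mass is unique. Set that up now if you can spare the RNA.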